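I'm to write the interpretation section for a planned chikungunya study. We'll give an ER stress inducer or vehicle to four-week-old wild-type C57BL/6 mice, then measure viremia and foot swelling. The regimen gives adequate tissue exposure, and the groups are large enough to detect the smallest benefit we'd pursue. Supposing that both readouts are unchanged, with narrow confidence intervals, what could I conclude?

I'd be calling a treatment ineffective on the word of one laboratory strain. That goes wrong when the strain has lost something through which the treatment acts, so that the animal's inability passes for the drug's. Dengue work has this difficulty. Its usual AG129 mice have no type I or II interferon receptors, and a host-directed drug may need those signals even if its known action is ER stress.

For that explanation to apply, though, interferon signaling has to be missing. Our mice are wild-type, with both receptors intact, so a drug that needed them would have them.

I can read the result in the ordinary way. I'll write that unchanged readouts would show no worthwhile efficacy for this regimen in this chikungunya model, report the intervals alongside the exposure data, and recommend against advancing it for that use.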